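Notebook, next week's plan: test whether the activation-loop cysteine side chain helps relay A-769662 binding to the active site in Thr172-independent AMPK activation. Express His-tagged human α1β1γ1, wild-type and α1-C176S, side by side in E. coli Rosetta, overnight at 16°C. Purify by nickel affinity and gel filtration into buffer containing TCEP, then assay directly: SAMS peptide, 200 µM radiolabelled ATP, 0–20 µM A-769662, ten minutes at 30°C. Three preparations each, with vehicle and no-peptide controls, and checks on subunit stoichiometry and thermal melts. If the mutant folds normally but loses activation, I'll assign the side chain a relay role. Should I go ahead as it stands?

My inference needs the two proteins to differ only in that side chain, so I should think about what state they leave the bacteria in. E. coli has no upstream AMPK kinase, so Thr172 should be essentially unphosphorylated, which is what I want. Basal activity will be low, but radiolabel and no-peptide controls should make drug-stimulated activity measurable. Oxidation of the wild-type cysteine could create a false difference, though TCEP makes that unlikely. Gross misfolding or subunit loss should show in my melts and stoichiometry.

But is the drug's binding site the same in both? A-769662 binds between the kinase domain and the β1 carbohydrate-binding module, and without Thr172 phosphorylation or AMP, activation depends strongly on phosphorylated β1 Ser108. I am not installing that phosphate myself. It comes from autophosphorylation, which can happen during the overnight expression, so each construct prepares its own drug site using its own basal kinase activity.

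That matters for a substitution in the activation loop, two residues from the regulatory threonine. If C176S slows autophosphorylation, the mutant could emerge with little phospho-Ser108 and respond poorly despite having a perfectly good relay. It would probably melt and assemble normally, and all three preparations would agree. I cannot count on ten minutes with ATP to close the gap, or on 20 µM drug to overcome weakened binding. The very result I meant to call a relay defect could therefore arise before the assay begins.

I am confident the ambiguity is real, although unequal phosphorylation is only a risk. I will make the proteins, but measure Ser108 phosphate occupancy by mass spectrometry in every preparation before interpreting activation. If it is substantial and matched, lost activation will support a relay role. If it differs, I will repeat the comparison with both constructs on a β1-S108E background, provided that mimic leaves the cysteine-containing enzyme responsive, and withhold the assignment unless the defect persists there.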